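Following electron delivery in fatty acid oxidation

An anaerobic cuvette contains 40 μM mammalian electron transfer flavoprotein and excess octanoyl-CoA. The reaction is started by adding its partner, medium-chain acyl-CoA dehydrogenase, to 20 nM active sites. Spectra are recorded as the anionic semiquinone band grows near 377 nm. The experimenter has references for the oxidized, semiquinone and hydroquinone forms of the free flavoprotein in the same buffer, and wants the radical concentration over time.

Before using free-protein references, consider how much of the flavoprotein is bound. When a substantial fraction is in a complex, the partner can depress semiquinone absorbance even while promoting its formation. Such cases call for mixing preformed radical with the partner to measure the optical change, and for counting spins by electron paramagnetic resonance.

Here the dehydrogenase is catalytic. Even if every site held a flavoprotein, only 0.02/40, or 0.05%, would be bound at any moment. Essentially all the flavin signal comes from free molecules, so the references apply and ordinary fitting is appropriate.

Subtract the background and fit each spectrum to A(λ) = l × [εox(λ)cox + εsq(λ)csq + εhq(λ)chq]. Here l is the path length, and ε and c are the extinction coefficient and concentration of each redox form. Keep the concentrations nonnegative and their sum at 40 μM. Use a broad wavelength range, since hydroquinone formation can offset the rise at 377 nm. After checking the residuals, plot csq against time and divide its final value by 40 μM to obtain the yield.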